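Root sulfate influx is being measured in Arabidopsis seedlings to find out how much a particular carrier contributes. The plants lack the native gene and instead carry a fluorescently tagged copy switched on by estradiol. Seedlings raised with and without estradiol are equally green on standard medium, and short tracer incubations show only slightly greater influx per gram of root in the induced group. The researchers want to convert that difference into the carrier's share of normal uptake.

Begin with what makes up each rate. Let other routes supply an influx A and the native carrier supply C, so that wild-type influx is A + C. The induced transgene provides some fraction f of native function, and the uninduced one provides a fraction r. The measured rates are then A + fC and A + rC.

Their difference is (f − r)C. Treating this as C assumes complete rescue and complete shutoff. If weak induction or the tag makes f small, the groups look alike even when C is large. Green leaves on sulfate-rich medium cannot exclude this.

The missing measurement is A + C. Assay age-matched wild-type seedlings alongside the transgenic line, each with and without estradiol. Calculate B = induced transgenic influx / estradiol-treated wild-type influx, and then W = uninduced / induced transgenic influx. If estradiol does not affect the wild type, BW = (A + rC)/(A + C), the proportion of normal influx left. Give confidence limits for each.

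A low B means that even the induced plants are deficient. To estimate the carrier's full share, compare the knockout lacking the transgene with wild type, checking whether related carriers have increased to compensate.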